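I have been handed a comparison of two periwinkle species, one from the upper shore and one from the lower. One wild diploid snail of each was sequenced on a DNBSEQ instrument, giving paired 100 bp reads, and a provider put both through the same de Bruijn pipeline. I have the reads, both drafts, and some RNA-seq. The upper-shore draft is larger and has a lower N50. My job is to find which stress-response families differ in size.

My instinct is to subtract gene counts, but a shared pipeline does not guarantee comparable drafts. These are still short reads in a graph. If heterozygosity reaches about 1%, one assembly could have shattered, gaining something like 50% in redundant pieces and losing real sequence too. That figure has thin support and may not hold for snails, so I need my own checks.

I will start with each animal's k-mer spectrum, for haploid size and heterozygosity. Then I will rebuild each genome across several settings, including immediate neighbours, because one increment can tip it over. A steep fall in length between 200 bp and 1 kb cutoffs will count against a build. Filtering cannot bring back what was lost.

Most of my effort belongs in mapping each snail's reads to its own builds, removing duplicates, and calling SNPs. Separated alleles each attract their own reads, so variants vanish and depth drops. I want contiguous builds whose length and SNPs per base match the spectrum.

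Should either species have a trusted reference, I will align to it and compute the expanded fraction, [A − R(1 − m)]/A, from my length A, its length R, and its missing fraction m. I will also tally gene models unsupported by RNA or proteins. Few duplicated BUSCOs would not reassure me, since broken copies can be classed as fragmented or absent.

For stress families, I will match regions to that species' best build at 98% identity, using each reference base once, then at about 80% for merged paralogs. Extra length with reduced depth and heterozygosity points to expansion, and the opposite points to collapse. Reduced depth with raised heterozygosity could be both, which sends me to the repeats.

Last, I will run enrichment between builds of the same snail, all cut at 1 kb, with false-discovery correction. Any hit is an artifact. Even good builds need this, because expansion and collapse can cancel in the total.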